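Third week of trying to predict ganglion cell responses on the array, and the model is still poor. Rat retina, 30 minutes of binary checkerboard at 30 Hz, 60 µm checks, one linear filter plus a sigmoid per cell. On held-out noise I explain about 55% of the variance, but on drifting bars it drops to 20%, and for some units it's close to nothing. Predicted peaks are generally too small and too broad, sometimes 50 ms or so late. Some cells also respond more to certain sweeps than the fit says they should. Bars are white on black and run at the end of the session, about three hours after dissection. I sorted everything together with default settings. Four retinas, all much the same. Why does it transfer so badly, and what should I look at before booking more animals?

Most likely the model is the limit, as 55% on noise is respectable. White bars on black change the adaptation state and engage gain control and nonlinear subunits. Test this on your existing data first.

Refit just the sigmoid on bars and score held-out sweeps. Recovery suggests a gain mismatch. If peaks stay late and broad, add gain control or spike history. For the worst units, look for responses to both bar edges or direction selectivity, which call for separate ON and OFF filters or subunits. If a direction preference stays unexplained, try letting subunits differ in width or surround, since such differences could create tuning yet be hidden in one pooled noise filter.

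Also compare waveforms, refractory violations and rates across the session, since synchronous bar responses can confound sorting, and verify stimulus timestamps.

If that doesn't settle it, use one retina, interleaving repeated noise with bars on mean-matched grey, early and late, to separate adaptation from rundown.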